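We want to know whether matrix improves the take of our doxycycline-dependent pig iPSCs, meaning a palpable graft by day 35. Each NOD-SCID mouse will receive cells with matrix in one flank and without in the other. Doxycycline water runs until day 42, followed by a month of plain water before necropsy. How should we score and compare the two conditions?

Uneven drinking would be the usual concern, but both conditions share each mouse and therefore its dose.

The month without inducer is what catches my eye. Growth that has been propped up can reverse when the prop goes, and these grafts can lose half their width in a week, probably because they still require the transgenes. Someone needing tissue at necropsy could get a false negative.

Your outcome, though, is fixed on day 35, a week before the water changes. Later shrinkage cannot alter whether a graft had appeared by then.

Score take in the ordinary way. Randomise which flank gets matrix, and have a blinded observer palpate twice weekly, counting only enlarging nodules so that a matrix plug isn't scored. Record each flank as positive or negative by day 35, and compare the pairs with an exact McNemar test.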